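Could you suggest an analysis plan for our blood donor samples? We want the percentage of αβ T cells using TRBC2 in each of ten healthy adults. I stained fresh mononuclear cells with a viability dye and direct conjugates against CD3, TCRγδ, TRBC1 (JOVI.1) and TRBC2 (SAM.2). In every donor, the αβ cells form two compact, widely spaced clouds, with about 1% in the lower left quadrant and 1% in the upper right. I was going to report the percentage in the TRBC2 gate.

Your direct count is appropriate for these samples.

Counting TRBC2+ cells goes wrong when a weak stain leaves some of them among the negatives, as can happen with SAM.2. Because those cells also lack TRBC1, they collect in the lower left quadrant. Yours holds only about 1% in every donor, and the main clouds are well separated. There is no sizeable pool of missed cells to recover.

I would finish the analysis this way.

1. Check compensation with your single-stain controls, then select lymphocytes by scatter and remove doublets and dead cells.
2. Gate CD3+TCRγδ− events. These αβ T cells are your denominator, including the few that stain for both chains or for neither.
3. Plot TRBC1 against TRBC2 and place the boundaries in the gaps between the clouds. Look at the placement in each donor's file.
4. Calculate %TRBC2 = 100 × TRBC2+ αβ T cells / all αβ T cells. State whether the numerator includes double positives, and use the same rule throughout.
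5. Export all four quadrant percentages. As a check on the export, confirm that the TRBC2+ and TRBC1-negative percentages agree within a few points, as your plots imply they will.
6. Report the ten individual values with their median and range. Include a representative plot, and name the clones and fluorochromes so that readers can judge the separation.

You do not need to replace the antibody, repeat the staining or adjust the percentages. The files you already have show that the reagent resolves the population you want to count.

Experience with these clones is mixed across laboratories, so that conclusion applies to your present protocol. If you change the conjugate or share the panel with another site, look again for two distinct clouds and few double negatives in several healthy donors.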